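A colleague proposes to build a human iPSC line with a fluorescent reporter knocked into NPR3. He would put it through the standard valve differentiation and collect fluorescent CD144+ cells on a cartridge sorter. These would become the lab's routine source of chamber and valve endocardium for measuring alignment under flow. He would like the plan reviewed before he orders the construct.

The main weakness is the reporter gene. A reporter follows transcription, and in human fetal and perinatal mouse hearts, NPR3 RNA appears in chamber endocardium but is undetected in valve endothelium. Even a perfect knock-in could leave his valve cells dark. Falling back on CD144 alone would admit cells expressing the vessel marker CLDN5.

He should first try antibodies on the unedited line. LEPR RNA is enriched in both chamber and valve endocardium in the human fetus, where CLDN5 RNA is essentially absent, and the pair splits this differentiation's live endothelium on day 6.

He should stain with CD144-FITC and LEPR-PE at 1:25 and CLDN5-APC at 1:100, set gates with fluorescence-minus-one controls, and take live CD144+ LEPR+ CLDN5− cells. Separate aliquots can provide CLDN5+ and total CD144+ references.

What the gate captures remains unproven, so he needs qPCR showing more ADGRG6, ART4 and TMEM108 and less PDGFB, A2M and PREX2 than both references, along with valve gene expression. My recommendation is to hold the construct order and run this pilot.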